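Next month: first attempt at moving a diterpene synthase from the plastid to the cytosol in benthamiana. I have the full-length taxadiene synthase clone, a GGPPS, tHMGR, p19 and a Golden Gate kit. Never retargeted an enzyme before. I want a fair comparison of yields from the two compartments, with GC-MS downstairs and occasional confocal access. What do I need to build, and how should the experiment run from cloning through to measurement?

A fair comparison needs controls without synthase, because tHMGR raises a benthamiana compound that can pass for taxadiene. It shares m/z 272 and 122 and elutes just ahead on HP-5ms.

Build plastid and cytosolic versions of both taxadiene synthase and GGPPS, since the cytosol has little GGPP. Remove roughly the first 60 residues of the synthase, a truncation that stays active, and add a start codon. Trim the GGPPS at its TargetP-predicted cleavage site, or, if it has no transit peptide, add one for the plastid version. Remove internal BsaI and BpiI sites, keep the promoter, terminator and backbone identical, and sequence everything.

Make C-terminal GFP fusions too, and image on day two or three against chlorophyll fluorescence. Cytosolic signal should skirt the chloroplasts. Measure yields with untagged enzymes.

Compare each pair with and without tHMGR, alongside each synthase alone, tHMGR plus each GGPPS without synthase, and a p19-only control. Add DXS to the plastid pair if you can, because tHMGR feeds the cytosol. Infiltrate at least six plants, four to five weeks old, with every strain at OD 0.1 to 0.2, including p19, and equalise totals with empty vector. Rotate treatments across leaf positions.

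On day five, grind 100 mg of frozen leaf and extract in 1 mL hexane with an alkane internal standard. Run full scans, checking for the host compound's m/z 218, 203, 175 and 147. Adjust the ramp until mixed synthase-only and tHMGR control extracts resolve, then quantify only taxadiene on m/z 122 and confirm its full spectrum.

Allow two weeks for cloning and Agrobacterium, and sow now. If cytosolic yield is poor, blot the fusions with anti-GFP to check for low protein before blaming precursor supply.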